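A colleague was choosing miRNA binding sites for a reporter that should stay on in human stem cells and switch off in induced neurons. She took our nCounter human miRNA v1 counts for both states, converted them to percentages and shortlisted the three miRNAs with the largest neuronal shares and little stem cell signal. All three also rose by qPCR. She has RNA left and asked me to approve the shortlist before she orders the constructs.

Hold the order, because the best candidate may be missing. The v1 assay can fail to detect miR-124 even when qPCR indicates that it dominates induced neurons. Confirming three high counts cannot expose a false negative.

She should list the miRNAs expected in each state, look them up in the unfiltered counts, and run qPCR on those absent or near background, certainly including miR-124. On the same RNA, she should assay at least two anchors, meaning miRNAs well measured on both platforms with matching fold changes.

Using counts normalized to the positive controls, she can then calculate, for each sample and anchor:

Estimated target counts = anchor counts × 2^(anchor Cq − target Cq).

The average across anchors replaces the failed reading, labeled as qPCR-derived. She should recompute every share and only then redo the shortlist.

The conversion assumes similar assay efficiencies, so her choice should hold with each anchor alone. Evidence for this gap is limited, and running synthetic miR-124 on the panel would test it directly.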